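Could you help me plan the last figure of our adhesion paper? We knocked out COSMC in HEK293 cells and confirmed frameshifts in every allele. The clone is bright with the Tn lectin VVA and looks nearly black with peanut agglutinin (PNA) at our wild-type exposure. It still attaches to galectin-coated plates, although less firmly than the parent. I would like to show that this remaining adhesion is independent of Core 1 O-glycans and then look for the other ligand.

Your conclusion requires cells without Core 1, and this clone may still make some. COSMC2, once presumed to be a pseudogene, appears to chaperone the synthase C1GALT1 inefficiently when COSMC is gone. The resulting glycans could contribute to the adhesion you want to explain.

1. **Knock out C1GALT1 in the same parent and verify the edit.** This matters most, because it provides both the right cells for your adhesion assay and a measure of PNA binding unrelated to Core 1.
2. Treat aliquots of the parent and both knockouts with neuraminidase to uncover sialylated Core 1. Stain with PNA and VVA, including no-lectin and sugar-competition controls. Bright VVA cannot prove complete truncation, and competition establishes only carbohydrate dependence.
3. Use flow cytometry or a longer exposure matched across samples. Your present settings could hide a weak signal.
4. Calculate (COSMC knockout − background) / (parent − background), taking the stained synthase knockout as background. This gives relative lectin binding. Establishing how much Core 1 remains, and on which proteins, would take mass spectrometry.
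5. Examine individual cells. A few fully bright cells suggest a mixed culture, whereas general dim staining fits compensation or cross-reactivity.
6. To explain any excess signal, also disrupt COSMC2 in your clone, with guides and primers that distinguish the homologs. Loss of staining implicates it. Expressing COSMC2 in the resulting PNA-negative cells should bring some staining back. The backup role rests on lectin evidence from few lines, so check it in yours.
7. Repeat the adhesion assay with all the lines and uncoated control wells.

If galectin-dependent attachment persists without C1GALT1, start looking for the other ligand. If it disappears, residual Core 1 or glycans built on it probably supported the attachment. Until then, describe Core 1 in your current clone as "strongly reduced."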